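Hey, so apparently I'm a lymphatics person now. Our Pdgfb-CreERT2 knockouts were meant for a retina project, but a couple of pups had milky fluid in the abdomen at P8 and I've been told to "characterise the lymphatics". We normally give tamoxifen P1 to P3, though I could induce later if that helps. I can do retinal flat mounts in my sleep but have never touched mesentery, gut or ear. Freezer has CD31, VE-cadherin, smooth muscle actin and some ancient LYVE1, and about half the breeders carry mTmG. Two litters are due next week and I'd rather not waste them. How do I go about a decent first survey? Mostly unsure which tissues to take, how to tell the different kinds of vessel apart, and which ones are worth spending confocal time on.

Start with mesentery, since this sounds like chylous ascites and Pdgfb-CreERT2 can hit collecting lymphatics and their valves. Keep P1 to P3 tamoxifen and harvest fed pups and littermates at P7 or P8, photographing any chyle leakage first.

Pin the mesentery flat, fix for two hours in 4% PFA and stain like retina for PROX1 (order it now), CD31 and smooth muscle actin. Collectors are PROX1-positive with brighter valves, little LYVE1 and sparser muscle than neighbouring blood vessels. Capillaries are blind-ended, LYVE1-positive and muscle-free. Mutant collectors can gain LYVE1, so trust anatomy first.

Spend confocal time on collector width, valve number and muscle coverage. Save jejunum for lacteals, testing your LYVE1 there, and leave ears until three weeks. If collectors are badly damaged, compare capillary VE-cadherin with littermate controls, since even unrecombined capillaries can develop disorganised junctions, possibly through poor drainage.

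mTmG occupies green and red, so use carriers with far-red PROX1 to check which vessels recombined.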